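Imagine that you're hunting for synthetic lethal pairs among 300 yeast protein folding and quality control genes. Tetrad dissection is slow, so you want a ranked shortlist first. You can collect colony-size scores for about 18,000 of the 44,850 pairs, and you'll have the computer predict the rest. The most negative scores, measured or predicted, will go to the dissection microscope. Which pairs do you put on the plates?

Genes with similar interaction profiles carry information about each other's missing scores. You might think random scattering makes the best use of that, and with about 40% or less missing, it's a good default. But you're missing 60%. Blank out half or more of yeast early secretory pathway data, and you predict better from a random reference panel crossed against every gene. Your budget buys about 67 panel genes.

Will that hold in your new screen? We don't know yet, and different labs come out differently, so try it on the computer. Take a dense map like yours and choose about 22% of its genes at random. Blank every pair that includes none of them. In a second copy, blank just as many pairs randomly. Fill both in with your intended method, correlate the predictions with what you blanked, and redraw some 30 times.

Go with the panel if it keeps winning, scatter if it loses, and follow the price if they're even. Then treat your predicted ranking as rough, and let the tetrads establish lethality.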